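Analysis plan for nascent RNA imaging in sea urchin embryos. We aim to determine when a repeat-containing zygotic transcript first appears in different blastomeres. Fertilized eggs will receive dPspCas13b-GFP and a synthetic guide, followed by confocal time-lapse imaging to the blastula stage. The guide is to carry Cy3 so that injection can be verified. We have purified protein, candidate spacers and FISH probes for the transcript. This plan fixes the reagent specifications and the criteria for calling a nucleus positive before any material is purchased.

Guide design. All chemistry will be restricted to the free spacer end, which is 5′ for PspCas13b. The specification is 5′-Cy3-spacer-repeat-3′-OH, with a native direct repeat. We will not leave dye position to the supplier or protect both ends by default. The protein must recognize the repeat, and Cy3 there can abolish labeling, so a red embryo could be wrongly scored as transcriptionally silent. Cy3 on the spacer end can instead improve contrast. A second design will add 2′-O-methyl phosphorothioate to the first three spacer nucleotides. If we switch to RfxCas13d, this protection will move to its 3′ spacer end.

Preparation. Guides will be made on ordinary support, with Cy3 coupled last as a phosphoramidite, then mildly deprotected and purified by HPLC. NHS ester conjugation to a 5′ amino linker is an acceptable substitute.

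Delivery. We will start by preassembling about 5.6 µM protein with 8.4 µM guide. The zebrafish dose of about 1 nL exceeds the volume of these eggs and will be scaled down to a tolerated injection. We will also test threefold less guide and vary the protein, bearing in mind that excess dPspCas13b raises background.

Controls. Both designs will be run beside unmodified and non-targeting guides in sibling embryos. Single-molecule FISH will establish whether puncta correspond to the transcript.

Scoring. Positive nuclei will be called from GFP puncta, excluding larger nucleolar aggregates. Cy3 will indicate delivery only, and cytoplasmic Cy3 spots will not be counted. Signal-to-noise will be calculated as spot intensity minus mean nuclear background, divided by the background standard deviation, and summarized per embryo. The best FISH-confirmed condition will go forward.

Limitations. The design rests on limited zebrafish evidence, and neither the mechanism nor harm from other repeat modifications is established. We will interpret onset times only after the pilot confirms labeling in sea urchins.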